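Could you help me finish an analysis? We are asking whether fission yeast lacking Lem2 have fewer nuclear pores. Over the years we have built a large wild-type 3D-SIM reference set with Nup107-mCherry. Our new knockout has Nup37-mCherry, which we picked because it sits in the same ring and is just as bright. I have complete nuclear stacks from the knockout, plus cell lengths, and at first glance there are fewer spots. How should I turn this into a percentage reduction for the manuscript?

You need a wild type carrying Nup37-mCherry before you can quote a percentage. Changing the tagged protein can reproducibly change how many spots you find, even within one ring and at equal brightness. Your lower count does not yet show either pore loss or a faulty fusion.

First, image that new wild type next to the old reference strain in independent replicates. The cause of these offsets is unknown and the supporting data are modest, so don't borrow a conversion factor.

Second, reimage the knockout with the new control on every occasion. Match cell cycle stages using length, septation and nuclear number. An archive cannot account for variation between experiments.

Third, locate the brightest voxel, log it, exclude a spheroid around it, and continue until you reach 25% of the nucleus's highest intensity. Try a width of 320 nm and a depth of 625 nm, check by eye, and then leave the settings alone.

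Fourth, wrap the points in a convex hull, rejecting at most 10% if doing so improves the proportion on the surface. Divide count by area, since bigger nuclei hold more pores. Watch for lobed knockout nuclei, which a hull describes poorly.

Fifth, divide every density by the average for its accompanying Nup37-mCherry control. Your percentage reduction in density is 100 × (1 − mean ratio). Show it for each replicate as your main result.

Sixth, for absolute numbers, analyze synthetic nuclei with known pore counts and your optics' blur and noise, and divide by the proportion found. Random pores at 4–7 per square micrometer come out roughly 10–30% low, and clustered ones fare worse. The corrected number still needs its marker stated.

Finally, measure background-subtracted nuclear fluorescence per area in the unreconstructed data. If only the spot density drops, consider clustering. For further support, put Nup107-mCherry into the knockout, run it with its own fresh control, and compare the two percentage reductions.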